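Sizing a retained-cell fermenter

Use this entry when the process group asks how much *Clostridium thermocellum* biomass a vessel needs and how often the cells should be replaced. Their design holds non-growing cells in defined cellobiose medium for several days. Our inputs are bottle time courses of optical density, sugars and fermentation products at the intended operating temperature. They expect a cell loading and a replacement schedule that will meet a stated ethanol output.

The natural first move is to take rates from nitrogen-free bottles. Those stall after about a day, possibly for lack of ammonium as an enzyme activator, so you would recommend replacing cells too soon.

1. Obtain data with urea present, sodium sulfate omitted and cysteine reduced to 0.01 g/L. Sulfur shortage stops growth while fermentation continues. Avoid sulfide and other bulk sulfates, which would relieve it.
2. Wash cells anaerobically and exclude readings before the OD plateau, because residual sulfur supports about one doubling.
3. Deduct half a mole of cellobiose from consumption for every mole of glucose released, because that sugar was never fermented. Base yields on the remainder, and measure lactate, which takes a substantial share.
4. Calculate ethanol formed per gram of cells per hour for successive intervals, because activity decays, faster at 55 °C than at 45 to 50 °C.
5. Divide the required hourly output by the rate in the last interval before replacement. This gives enough biomass to meet the target throughout.
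6. Confirm the working lifetime in process medium, since evidence for the recipe is narrow and the estimate applies to sulfur-limited cells.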